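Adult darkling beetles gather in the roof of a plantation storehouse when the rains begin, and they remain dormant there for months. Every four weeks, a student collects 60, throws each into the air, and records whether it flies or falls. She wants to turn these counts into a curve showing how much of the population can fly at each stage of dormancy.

A recorded flight requires both that a beetle can fly and that it tries. Let a be the fraction able to fly, and r the chance that an able beetle responds. Among N beetles:

Expected fliers = N × a × r.

The fraction flying therefore estimates a only when r approaches one. Dormant beetles may ignore tossing entirely, so the count can be zero even when all can fly.

To raise r, use something they still avoid, which for rain-sheltering beetles is wetness. To make their escape a flight, remove every walking route. Together, these requirements give the method.

Stand an earthen tile in a tray, clear of the walls, and add water halfway up it, leaving the top wet but exposed. Put about 20 randomly collected beetles on top. Each month, report fliers out of the number tested, listing water entries separately. Use a fixed cutoff well beyond the slowest pilot takeoff.

Because r remains unknown, the result is a lower bound. Evidence across species is thin, so first try tile and toss on separate dormant groups.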